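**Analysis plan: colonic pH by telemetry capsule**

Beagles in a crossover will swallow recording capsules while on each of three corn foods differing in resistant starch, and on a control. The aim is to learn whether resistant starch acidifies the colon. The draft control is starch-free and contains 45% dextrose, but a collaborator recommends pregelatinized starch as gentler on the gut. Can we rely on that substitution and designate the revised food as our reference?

We will make the substitution, but qualify the new food before using it. Left unchanged, the dextrose formula gives Beagles diarrhea, reduced intake, weight loss and raised fecal pH, so the capsules would be comparing illness with health. Pregelatinized starch is the sensible first choice, although it may bring no improvement.

A few dogs will receive the revised food for up to 14 days. Stool score, fecal dry matter, intake and weight will be compared with values on their maintenance diet. The target score is 3.5–4 (1 is liquid, 5 is hard), and feeding will stop upon repeated scores below 3 or a decline in intake and weight.

Because laboratories reach different results on these diets, we will also test the starch effect directly. We will assay each finished food, record tolerance in every period and compare colonic pH between all pairs of diets, accounting for dog and period.

The revised food becomes our reference if it qualifies. If it does not, we will reformulate and retest before giving any capsules.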